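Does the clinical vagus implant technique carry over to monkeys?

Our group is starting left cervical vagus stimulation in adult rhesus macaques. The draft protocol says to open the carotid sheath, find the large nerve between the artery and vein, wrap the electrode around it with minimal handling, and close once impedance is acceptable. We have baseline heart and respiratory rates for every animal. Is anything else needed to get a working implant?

Yes. You need to find the sympathetic trunk and move it out of the way first. In people it normally sits behind the sheath, but in rhesus it tends to lie against the vagus, and in a sizable minority they share a covering. Your one large nerve could be two, and impedance would not tell you.

Mobilize around 3 cm by blunt dissection with vessel loops. Under the microscope, track the trunk from one end of the field to the other, since it may join midway. If you cannot see it, suspect that it has fused. A distinct trunk can simply be dissected off. A fused one requires delicately opening the shared adventitia or epineurium and parting the nerves without injuring fascicles, even though you would ordinarily preserve that layer. Place the two contacts and then the anchor, checking that no coil catches the trunk. Impedance should be near 2.4 ± 1 kΩ at 1 kHz.

Next, test with the wound open and the monkey breathing spontaneously on propofol. Use 30 Hz biphasic pulses, 100 µs per phase, for a full 30 seconds, because breathing changes little during the first 15. Leave at least 30 seconds on either side. Begin at 0.2 mA and increase, repeating trains and computing 100 × (rate − baseline) / baseline.

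You want breathing to slow reproducibly by over 20%. Expect it to roughly halve somewhere around 0.8–1.2 mA. The pulse drops just a few percent, so don't chase bradycardia. A rising pulse means you should search for trapped sympathetic tissue, reposition, and test again.

After about two weeks, try 10-second trains awake, watching nasal capnography for lower expired carbon dioxide at about 0.5–1 mA. Stop at any discomfort.

The evidence is thin, particularly for tachycardia, so confirm responses in each monkey. Even a good result cannot rule out sympathetic fibers running inside the vagus.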